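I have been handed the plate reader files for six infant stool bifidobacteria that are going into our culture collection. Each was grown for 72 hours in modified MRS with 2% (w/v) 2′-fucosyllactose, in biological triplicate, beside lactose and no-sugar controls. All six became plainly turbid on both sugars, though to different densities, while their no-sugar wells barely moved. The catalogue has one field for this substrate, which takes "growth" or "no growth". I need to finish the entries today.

Does the 2% matter here? It would if I were grading these isolates by final density. Biomass can peak at a lower concentration of 2′-fucosyllactose and then fall, so a reading at 2% can miss nearly half of a strain's best yield. Before calling anything weak or moderate, I would run a series from about 0.2% to 2% and find its peak.

But the catalogue asks only whether each isolate grows, and all six clearly exceed their no-sugar controls. A higher yield at some other concentration would leave every entry the same. There is no borderline isolate to resolve and no ranking to distort, so the existing plates answer the question.

I will subtract the medium blanks, check that the replicates agree, and compare each isolate with its own no-sugar control as usual. Then I will enter "growth" for all six and file the curves with the medium, sugar concentration and incubation time. No further cultures are needed.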